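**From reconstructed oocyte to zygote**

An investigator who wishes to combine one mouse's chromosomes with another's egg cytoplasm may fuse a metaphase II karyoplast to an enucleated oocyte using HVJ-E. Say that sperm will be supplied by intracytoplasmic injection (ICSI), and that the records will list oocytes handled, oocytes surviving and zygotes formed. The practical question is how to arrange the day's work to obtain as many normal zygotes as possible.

The customary approach is to transfer, allow 1–2 hours of recovery and then inject, but it sacrifices around 20 percentage points of normal fertilization. Some oocytes treated this way also resume meiosis while still awaiting sperm. Reversing the operations keeps fertilization near that of ICSI alone.

Sperm is therefore injected while the recipient is intact. The oocyte passes without delay into 2.5 µM cytochalasin B, and after 5–10 minutes its spindle is removed. A freshly isolated donor karyoplast is fused in with HVJ-E, followed by thorough rinsing and culture.

Because laboratories differ in their results, each should compare the two orders with an ICSI-only control, using oocytes of matched age on several days. Survival is scored on its own. Normal fertilization is the number of zygotes showing two pronuclei and a second polar body, divided by the number of oocytes surviving all their manipulations.

A consistent advantage for injection first justifies adopting it, whereas two orders that both equal the control call for no change. Where no comparison is feasible, inject first and transfer immediately.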